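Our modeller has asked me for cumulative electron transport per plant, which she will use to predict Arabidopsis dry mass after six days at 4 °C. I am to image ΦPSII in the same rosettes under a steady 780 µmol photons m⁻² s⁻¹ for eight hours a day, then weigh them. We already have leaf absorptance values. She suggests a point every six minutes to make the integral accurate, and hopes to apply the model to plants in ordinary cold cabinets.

What limits this integral? Under constant light, I doubt it is the spacing of the points. My bigger worry is that eighty saturating pulses a day could inhibit cold rosettes while barely changing their light dose. Electron transport and mass might fall together, giving her a convincing fit that misrepresents undisturbed plants.

I will therefore sample hourly. From ΦPSII = (Fm′ − F′)/Fm′, I get ETR = ΦPSII × 780 × absorptance × 0.5, assuming the photosystems share light equally. I can integrate over each light period, with time in seconds, and add the days. She needs no quenching components, so I will skip daytime dark steps, which I would otherwise hold near two minutes to avoid further stress.

Nobody has pinned down the safe interval, so I also need a matched tray that gets only predawn measurements. I will check Fv/Fm against it daily, then ΦPSII and mass at harvest. Should the hourly rosettes come out lower, I will repeat with a longer interval before sending her any totals.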